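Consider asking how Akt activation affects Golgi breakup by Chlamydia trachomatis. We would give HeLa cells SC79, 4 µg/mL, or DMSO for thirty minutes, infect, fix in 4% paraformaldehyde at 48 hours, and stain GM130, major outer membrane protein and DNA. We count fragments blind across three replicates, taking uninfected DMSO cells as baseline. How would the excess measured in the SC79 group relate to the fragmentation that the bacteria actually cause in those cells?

Let's write down what we are subtracting. We have infected SC79 cells minus uninfected DMSO cells, whereas the bacterial contribution in treated cells is infected SC79 minus uninfected SC79. The two differ by whatever SC79 does to the Golgi alone. If it disperses the ribbon, we overestimate the bacterial effect, and if it compacts it, we underestimate it.

How big could that term be? Akt influences membrane traffic and the cell cycle, so an effect is conceivable. But we are giving a thirty-minute pretreatment, presumably removed at infection, and looking two days later. Akt phosphorylation turns over quickly, Golgi rearrangements generally reverse within hours, and uninfected HeLa cells will have dismantled and rebuilt the organelle during roughly two divisions. Meanwhile, a mature inclusion is continuously reorganizing it into ministacks. To mislead us seriously, the pulse would have to leave a lasting change that is a sizeable fraction of that strong, ongoing effect. That seems unlikely, although we would have less reassurance if the drug stayed in the medium throughout.

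We should also ask whether SC79 changes how many cells become infected, since Akt signalling can affect entry and survival. That could shift a whole-field average without changing fragmentation per infected cell. Our outer membrane protein stain handles this, because we can score inclusion-bearing cells and note inclusion size, using the DNA stain to exclude mitotic and dying cells.

So we expect the measured excess to approximate the fragmentation the bacteria actually cause in SC79-pretreated cells, with little contribution from the drug alone. An uninfected SC79 coverslip would confirm that, and becomes the necessary baseline if exposure is continuous. To ask whether Akt activation changed the breakup, we compare infected SC79 with infected DMSO cells, remembering that this pulse mainly tests activation around the time of entry.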